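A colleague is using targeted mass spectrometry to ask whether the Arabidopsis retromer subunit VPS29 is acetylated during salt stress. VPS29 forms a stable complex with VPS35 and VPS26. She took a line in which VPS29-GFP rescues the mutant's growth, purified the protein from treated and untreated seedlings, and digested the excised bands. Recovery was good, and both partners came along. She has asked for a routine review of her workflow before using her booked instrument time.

Most people would start as she did, with a tag on the protein of interest, since that makes it easy to recover and identify. However, a terminal tag can suppress its carrier's modification. If acetylated peptides are missing, she will not know whether the plant or the construct is responsible. Rescued growth and bound partners do not settle this. Neither would a smaller tag or one far from the candidate lysines, because a terminus may be needed for acetylation elsewhere.

The essential revision is to purify untagged VPS29 through a tagged partner. If she can afford only one preparation, it should be that one.

1. Choose a VPS35 or VPS26 fusion that recovers native VPS29 well and migrates away from it.
2. Purify under native conditions, checking that the washes leave the complex intact.
3. Split the eluate among a silver-stained gel, blots and a gel for digestion. Verify on the gel that VPS29 separates from its neighbors.
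4. Excise the untagged VPS29 band and confirm its identity from its peptides.
5. Divide each acetylated peptide's signal by the amount of VPS29 recovered, estimated from its reliably unmodified peptides. Compare that ratio between treatments.
6. Probe the same band with two independent anti-acetyl-lysine antibodies if possible, again normalizing to VPS29. The mapped sites may not account for the blot signal, and a blank bait band is inconclusive.
7. Before using VPS29-GFP for later work, including site mutants, compare its normalized signal with that of untagged VPS29.

Her existing line may pass that last check. The concern comes from unquantified blots of a single yeast protein, with no known mechanism, and many proteins may be unaffected. A partner's tag is not certain to be harmless either. If no partner recovers VPS29 stably, she should use an antibody against native VPS29 or compare tags at different positions.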